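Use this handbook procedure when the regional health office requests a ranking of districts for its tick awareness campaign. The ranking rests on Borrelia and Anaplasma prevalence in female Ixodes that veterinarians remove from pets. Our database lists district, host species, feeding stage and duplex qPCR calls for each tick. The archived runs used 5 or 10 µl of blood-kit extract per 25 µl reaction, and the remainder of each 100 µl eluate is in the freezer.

A ranking made straight from the database could place a district low because its reactions failed. Ticks taken from hosts can yield inhibitory extracts, and the resulting false negatives need not be spread evenly. Labs disagree on how much this happens, so establish it for our kit and assay first.

1. Flag every negative call, separately for each organism. Include flat ticks, because attachment seems to matter more than visible blood. Include ticks positive for the other organism, because the targets can differ in susceptibility.
2. Choose 40–50 negative extracts representing all host species and feeding stages. A handful could all work by chance, and unfed ticks do not represent this material.
3. Add both targets to the master mix at 10,000 copies each per reaction. Run every chosen extract at 2, 5 and 10 µl with a spike-only control. At this copy number, a blank trace cannot be blamed on sampling.
4. Tally undetected spikes by target and volume, and inspect Cq. The tally matters most, since reactions tend either to fail entirely or to look normal. An average Cq would hide the failures.
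5. Accept only a volume with no failures for either target. Expect about 2 µl, and go lower if necessary. Zero failures among n extracts gives an upper 95% limit near 3/n, or 6% for 50.
6. Retest all flagged negatives from larger volumes at the accepted volume, unspiked, undiluted and in duplicate. This is the step that repairs the ranking. Do not scale the old figures by the spike failure rate, because selected negatives overrepresent inhibition.
7. Add replicates if light infections matter. Detection is at best 1 − exp(−Nv/V), for N copies, eluate volume V and total tested volume v. Two 2 µl wells give 98% at 100 copies per 100 µl.
8. Recalculate each district's prevalence with a confidence interval, and only then rank them, so that the order reflects infection as closely as possible.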